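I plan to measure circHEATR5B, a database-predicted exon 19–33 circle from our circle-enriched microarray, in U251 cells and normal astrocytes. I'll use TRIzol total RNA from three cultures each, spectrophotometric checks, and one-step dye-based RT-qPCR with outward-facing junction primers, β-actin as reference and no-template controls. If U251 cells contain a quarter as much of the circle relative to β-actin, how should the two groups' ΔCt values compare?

Relative RT-qPCR was developed for linear transcripts. It assumes that the target is recovered and primed, that cDNA yield is proportional to its abundance, and that the primers amplify one product. A circle lacks a poly(A) tail, but TRIzol recovers it with total RNA, and a one-step reaction uses gene-specific priming, so no tail is needed.

One difference is that reverse transcriptase can travel around a circle repeatedly, making several junction copies from one molecule. A fifteen-exon circle is probably roughly two kilobases long, which limits repeated laps. More importantly, any inflation should be similar in both cell types and cancel in the comparison. It would have to be fourfold greater in U251 to erase the expected difference, which is implausible under identical reaction conditions.

Specificity also deserves thought, because the circle is predicted and the dye reports any double-stranded product. Outward-facing primers should not amplify ordinary linear HEATR5B RNA or its genomic locus, while no-template controls and melt curves would expose primer dimers. Trans-spliced or rearranged linear RNA could carry the same junction, but it would have to approach the circle's abundance to distort the result, and nothing here suggests that. Sequencing the product and testing RNase R resistance would establish its identity without changing the prediction.

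With ΔCt defined as the circle's Ct minus that of β-actin, and amplification close to doubling each cycle, a quarter as much template requires two extra cycles. The U251 ΔCt should therefore be about 2 cycles higher than the astrocyte ΔCt, giving a ΔΔCt of +2 and relative expression of 0.25.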